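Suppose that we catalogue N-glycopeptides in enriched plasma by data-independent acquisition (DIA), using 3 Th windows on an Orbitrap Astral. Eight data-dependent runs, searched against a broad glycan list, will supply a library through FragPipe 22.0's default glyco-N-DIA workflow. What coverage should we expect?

Mixed spectra are the usual concern, but windows this narrow make them uncommon. More important is that identifications must be admitted to a library before they count. Admission rules designed for familiar cases can exclude whole classes of real ones. Screening engineered cells for extra CRY1, a clock protein, can likewise reject working clones, possibly because feedback lowers the protein's total level.

Here the rule is that a glycan must have an identifier in the UniMod modification database. Others are identified but never exported, so expect to lose nearly half the identifications and underestimate plasma's diversity.

Neither extra runs nor a longer glycan list bypasses this filter. For coverage, search the DIA spectra directly in Byonic, which calculates precursors from the MS1 survey scans. DIA-Umpire yields about a quarter as much, and MSFragger treating the files as data-dependent yields almost nothing. Allow two precursors per scan, filter to a 1% false discovery rate, and inspect important glycan assignments.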